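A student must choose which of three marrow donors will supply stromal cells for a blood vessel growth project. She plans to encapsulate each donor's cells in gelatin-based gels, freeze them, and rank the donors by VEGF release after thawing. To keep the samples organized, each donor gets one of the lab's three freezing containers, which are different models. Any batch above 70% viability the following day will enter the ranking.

**1. What could a quick ranking get wrong?**

It could blame a donor for damage done by a container. Models advertised at 1 °C/min can differ around threefold in how long they take to cool. Cells cooled too quickly may clear the 70% cutoff, yet release less VEGF, fail to multiply and die over the following days.

**2. What should she do before freezing?**

She should log a dummy vial of freezing medium in each loaded container every one to five minutes, repeating about four times. Rate equals temperature drop divided by elapsed time, so −10 to −40 °C should take about 30 minutes. All donors should then use one container that meets this target, with identical load, starting temperature and placement.

**3. When can she trust the ranking?**

She needs VEGF, dead fraction and cell totals at both 24 and 96 hours, alongside each donor's unfrozen gels. Totals are density times gel volume, since shrinkage can mimic growth. Evidence that cooling rate alone causes such damage is thin, so she should check whether the frozen and unfrozen rankings agree.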